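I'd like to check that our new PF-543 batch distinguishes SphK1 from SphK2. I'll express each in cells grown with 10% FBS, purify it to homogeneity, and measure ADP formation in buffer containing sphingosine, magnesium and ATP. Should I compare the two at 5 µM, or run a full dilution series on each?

Whenever you inhibit a synthesis, ask whether the product can arrive ready-made and hide the loss. Mosquito larvae develop well on heavy doses of metabolically defective bacteria, probably because the inoculum itself feeds them. In cell assays, serum's sphingosine-1-phosphate probably disguises SphK1 inhibition in a similar way.

That needs both a supply and a cell that responds to it. Purification leaves the serum and cells behind, and you're measuring catalysis directly.

Grow the cultures as usual and run the series, since 5 µM could inhibit both enzymes. Use threefold steps from 10 µM to below 1 nM, stay within the linear reaction period, and compare the fitted half-inhibitory concentrations.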